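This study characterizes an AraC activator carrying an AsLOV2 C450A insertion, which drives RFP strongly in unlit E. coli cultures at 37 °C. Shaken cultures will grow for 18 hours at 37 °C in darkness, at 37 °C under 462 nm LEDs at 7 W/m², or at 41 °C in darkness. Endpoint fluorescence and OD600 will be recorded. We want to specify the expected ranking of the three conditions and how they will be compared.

Expected ranking. Output should be high only at 37 °C in darkness. Both other groups should be low, with roughly tenfold or greater repression as a first estimate. For light, that figure is borrowed from the thermal response and is provisional.

Rationale. Losing the adduct-forming cysteine might suggest that illumination will do nothing. However, C450A can still reach a lit-like state over many hours. Our dose is 7 W/m² × 64,800 s, or about 450 kJ/m², above the roughly 350 kJ/m² that suffices even with shaking.

Calculation. We will divide blank-corrected fluorescence by OD600. Fold repression will equal the 37 °C dark value divided by the illuminated or heated value. The thermal comparison will use dark cultures exclusively.

Interpretation. Insert-free AraC and an AraC-free strain will accompany every condition. We will attribute a decrease to photoswitching if the hybrid approaches the AraC-free background, insert-free AraC remains high, and a probe confirms that the illuminated medium stayed at 37 °C.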